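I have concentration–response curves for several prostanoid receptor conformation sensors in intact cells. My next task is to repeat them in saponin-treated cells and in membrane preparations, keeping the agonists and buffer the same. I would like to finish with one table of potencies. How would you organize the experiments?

Give each preparation its own column, and prepare for higher EC50 values once the cells are opened. It may seem that an unamplified sensor in constant buffer should return a constant value, but prostanoid affinity often depends on cell integrity. Reusing your old dilutions could leave you short of the plateau.

As starting estimates, multiply each intact EC50 by 10 to 30 for membranes and by five to ten after saponin. Then test 0.3, 1, 3, 10, 30, 100, 300 and 1,000 times the intact value, as far as the agonist dissolves. The low doses cover receptors that move less, as IP may.

Look at the unprocessed signals and confirm a plateau before scaling anything to 100%. Take particular care with DP2, whose sensor may barely respond in fragments however much agonist you add. Where potency falls, faster agonist washout would support a real loss of affinity.

Not every laboratory sees the same effect, so include intact controls in each session and find out how far each of your receptors moves.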